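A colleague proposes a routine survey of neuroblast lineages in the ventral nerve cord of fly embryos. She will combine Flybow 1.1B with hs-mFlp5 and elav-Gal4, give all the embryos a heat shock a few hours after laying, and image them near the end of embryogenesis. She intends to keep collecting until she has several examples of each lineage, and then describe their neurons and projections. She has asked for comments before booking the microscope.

A quick catalog made this way would underrepresent about a fifth of the lineages and present many partial clones as whole ones. Early induction gives too few clones from NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, all of which delaminate late. Collecting more of the same embryos is a poor way to reach them. The essential revision is a separate cohort shocked at stage 11, which does provide them.

She should proceed as follows.

1. Collect eggs for one hour for each of two cohorts.
2. Counting from the end of collection, keep one at 25°C for 2.5 hours (stages 5–8) and the other for 6 hours (stage 11).
3. Seal the plates and immerse each once in a 37°C water bath for 28 minutes.
4. Move the early cohort to 14.5°C for 16–18 hours, followed by 25°C for 5.5 hours. Give the late cohort 20 hours at 14.5°C and 2 hours at 25°C. These holds work, although they have no demonstrated advantage over others.
5. Image live at stages 16–17.
6. Using the default GFP for orientation, match cell body positions and surviving projections to DiI reference lineages.

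That last step matters because clones from early neuroblasts usually lack their first-born cells in both cohorts. She should expect NB1-1 without aCC and pCC, and NB1-2 without the TB neuron. Even the late NB2-4 comes without its motorneuron. Recombination probably takes place only after delamination, although a delayed, limited period of flipase activity favoring dividing cells is also possible. The revision holds under either account.

This guidance covers segments S3 to A9/A10. Gnathal and T1 clones will be harder to assign, and NB5-5 may elude both cohorts.

I recommend going ahead with both cohorts from the first session, and using DiI on single neuroectodermal cells for any embryonic lineage she must describe in full.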